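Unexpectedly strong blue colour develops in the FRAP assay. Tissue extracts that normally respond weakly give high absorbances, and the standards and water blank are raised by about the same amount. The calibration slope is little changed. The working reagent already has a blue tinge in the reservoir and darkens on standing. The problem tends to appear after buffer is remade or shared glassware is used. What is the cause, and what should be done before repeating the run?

The working reagent is most likely contaminated with ferrous iron or a reductant such as ascorbate, from the buffer or shared glassware. This adds the same background everywhere, leaving the slope intact.

- Discard the reagent and suspect buffer. Use new plasticware, or dedicated glassware soaked in 10% HCl and rinsed with ultrapure water.
- Remake the 300 mM acetate buffer, pH 3.6, avoiding metal spatulas and checking pH on a separate aliquot.
- Mix buffer, TPTZ and fresh ferric chloride 10:1:1, protected from light. A test portion should stay straw-coloured, with a low, steady absorbance at 593 nm for 30 minutes.
- If it turns blue, swap the water, acetate, TPTZ and ferric chloride individually to find the source.

Then rerun the affected extracts, since subtracting a drifting blank is unreliable for weak samples.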